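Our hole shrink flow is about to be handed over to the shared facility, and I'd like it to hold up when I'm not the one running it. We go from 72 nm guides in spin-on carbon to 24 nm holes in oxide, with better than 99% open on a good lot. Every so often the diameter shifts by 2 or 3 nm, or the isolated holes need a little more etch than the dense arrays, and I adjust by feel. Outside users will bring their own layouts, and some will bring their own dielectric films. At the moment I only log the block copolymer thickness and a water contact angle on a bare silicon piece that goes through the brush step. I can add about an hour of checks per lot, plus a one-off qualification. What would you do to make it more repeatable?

I'd spend the hour on a patterned monitor with dense and isolated guides, run with every lot. Measure guide diameter before coating and hole diameter after PMMA removal and after etch, using fixed SEM settings. That shows whether a shift comes from lithography, assembly or etching. Count several hundred holes for yield, and move the contact angle check to carbon and oxide pieces, since bare silicon represents neither guide surface.

Your isolated holes probably lag because they collect more polymer, leaving more to etch through. Blanket thickness misses this, so check fill by AFM in both layouts.

For the one-off qualification, vary guides from about 66 to 78 nm, fill by 15% either way, and breakthrough time, with cross sections at the extremes. Choose one etch that clears isolated holes without oversizing dense ones. If none does, require dummy guides to even out the density, or provide two fixed recipes.

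Turn those results into layout rules covering guide size, pitch and density. Any new dielectric or layout outside them needs a trial piece, because the floor affects both wetting and etch rate. A styrene-rich brush can make carbon PS-wetting yet leave oxide PMMA-wetting. That floor collects its own PMMA layer, which can leave tens of nanometers of polystyrene under an apparently open hole. Cross-section each new dielectric after PMMA removal and set the breakthrough from the residue. A standard thin oxide cap can keep the wetting consistent, though any plug still needs clearing.

Finally, log polymer batch, bottle age and queue times, set control limits from 10 to 20 lots, and have a colleague run the written procedure unaided before handover.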